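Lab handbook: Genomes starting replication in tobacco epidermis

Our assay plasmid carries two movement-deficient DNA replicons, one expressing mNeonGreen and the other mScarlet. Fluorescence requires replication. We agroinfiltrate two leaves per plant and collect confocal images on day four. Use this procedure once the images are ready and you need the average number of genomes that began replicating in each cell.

1. Record green-only (G), red-only (R) and double-positive (B) cells for each leaf and dose. Sharing a plasmid equalises delivery, but one colour may still found far fewer lineages. Converting the double-positive fraction on a 50:50 assumption can halve the estimate.

2. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). These are the mean founders of each colour, because the fraction of red-positive cells lacking green is exp(−λg), and vice versa.

3. Report λ = λg + λr, the green share λg/λ, and the mean per fluorescent cell, λ/(1 − exp(−λ)). Estimate the share afresh in each repeat, since it varies even for one construct.

4. Bootstrap whole plants, because their cells are not independent repeats. The rarer single-colour class limits precision, and an empty one leaves no finite upper bound.

5. Confirm co-delivery with non-replicating reporters, compare separate plasmids, and vary the inoculum tenfold. One sample always fits exactly, so it cannot test the assumption of independent Poisson founders. A stable λ argues against limiting delivery.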